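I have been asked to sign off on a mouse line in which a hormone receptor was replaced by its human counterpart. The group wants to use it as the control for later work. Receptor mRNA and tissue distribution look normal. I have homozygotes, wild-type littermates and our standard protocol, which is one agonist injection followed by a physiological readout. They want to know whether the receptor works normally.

Where did our standard dose come from? Presumably someone wanted a big, dependable effect. That worries me, because a less sensitive receptor can still reach the full response when given enough agonist, even the natural one.

If response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose, a k-fold potency loss shows best at √k times the wild-type ED50. A tenfold loss opens a gap of about half the maximum there, but under a tenth at 100 times ED50.

So I need the agonist mice actually make, and cell curves for both receptors at matched expression. Above all, I need a wild-type pilot in three- to fivefold steps to find the smallest reliable dose. Both genotypes then get vehicle, that dose and five times as much. I will normalize to individual baselines and test the genotype-by-dose interaction.

A deficit only at the low dose means reduced sensitivity. Failure at both sends me to a potent synthetic agonist and trafficking checks. If everything is maximal, I go lower before signing.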